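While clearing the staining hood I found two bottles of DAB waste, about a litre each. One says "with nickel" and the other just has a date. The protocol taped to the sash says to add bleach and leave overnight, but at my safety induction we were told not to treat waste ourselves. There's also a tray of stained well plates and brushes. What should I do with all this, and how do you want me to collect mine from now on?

Follow your induction and don't add bleach. It doesn't reliably detoxify DAB, a suspected carcinogen, and can leave mutagenic products. It also does nothing to remove nickel, so both bottles should go for hazardous waste collection.

For the clear-up, wear a lab coat, eye protection and nitrile gloves, and work in the hood.

1. Look at the bottles before moving them. Leftover peroxide or bleach can release gas, so if either is bulging or leaking, lower the sash and call the safety office.
2. Otherwise, stand them in a spill tray without combining them. Label one "DAB waste with nickel" and the other "Presumed DAB waste, may contain nickel". Add the approximate volume and "bleach treatment unknown" to both, leaving the original writing visible.
3. Ask whether anyone recognises the date, but request collection without waiting for an answer. There's no need to open or test anything.
4. Double bag the plates and brushes as solid chemical waste, first pipetting any liquid into a separate labelled container. Keep them out of the autoclave bags.
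5. Wipe the tray and hood surface with detergent and damp towels, which avoids raising dried DAB, and bag those with your gloves.

For your own waste, start a fresh polyethylene bottle, ideally with a vented cap, and label it before use with your name, the date and the ingredients, including buffer and peroxide. Collect the DAB solution and at least the first two rinses, using a separate bottle for nickel runs. Keep bottles capped in the spill tray, away from bleach, and book collection at three quarters full. Tips, plates and gloves go in a lidded chemical waste tub. It's worth reserving one marked brush for DAB so that you don't carry it into other staining.

When you email the safety office, include photos of the bottles and the sash protocol, and ask for their current procedure to put up in its place.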